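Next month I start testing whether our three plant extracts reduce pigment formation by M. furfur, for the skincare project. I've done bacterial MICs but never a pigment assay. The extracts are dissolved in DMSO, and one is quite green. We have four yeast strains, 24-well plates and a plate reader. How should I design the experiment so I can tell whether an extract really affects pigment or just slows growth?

Measure pigment and growth in the same wells across a dose series, and look for concentrations where pigment falls while growth holds.

Pilot the four strains first to find which colour reliably and when, often within 4 to 10 days at 30°C. Use 1 ml per well of peptone-free modified Dixon broth (per litre, 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40 and 2 ml glycerol) with about 0.5 mg/ml tryptophan. Plain Tween 80 medium may leave capable strains too pale at this dose to show inhibition. Growth can be modest without peptone, so start with washed cells at an OD600 around 0.1. Keep plates dark and humidified.

Test six twofold dilutions, starting around 500 micrograms/ml if soluble, with DMSO constant at 0.5%. Include vehicle controls, no-tryptophan wells and a ketoconazole series, which shows how much pigment is lost through growth inhibition alone. Give every extract concentration an incubated cell-free blank, especially the green one. Run duplicates on three separate occasions.

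Harvest while the controls are still darkening. Spin, read the clear supernatant at 400 nm and subtract the matching blank. Measure OD600 on washed, resuspended pellets, checking key doses by colony counts on modified Dixon agar, since clumps and bound pigment distort turbidity.

Plot pigment against growth, both relative to vehicle. A convincing hit might halve pigment while retaining over 80% growth, and should fall below the ketoconazole curve. Finally, incubate any hit with already brown, cell-free supernatant to check that it isn't simply bleaching the pigment.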